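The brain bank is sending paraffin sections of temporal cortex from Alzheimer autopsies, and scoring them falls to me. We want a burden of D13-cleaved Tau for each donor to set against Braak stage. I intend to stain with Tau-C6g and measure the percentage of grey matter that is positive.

I should validate the stain before scoring any donor. Tau-C6g stains wild-type mouse brain, which reportedly lacks its epitope, and some Alzheimer staining survives preadsorption. Part may be real, but positive area alone cannot establish cleavage. After clearing any background seen without primary antibody, I need blank wild-type sections run beside my cases and a positive control. Preadsorption with Caspase-6-digested Tau must then abolish the signal, while undigested Tau spares it. If any check fails, I will record the burden as undetermined and pursue another method.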